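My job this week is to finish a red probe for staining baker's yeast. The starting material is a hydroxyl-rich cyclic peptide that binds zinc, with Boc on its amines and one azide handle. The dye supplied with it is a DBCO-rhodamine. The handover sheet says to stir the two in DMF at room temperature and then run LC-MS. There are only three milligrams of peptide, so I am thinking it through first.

A protected peptide that binds metal makes me think about catalyst loss. In copper-catalyzed labeling, such a molecule can yield nothing, probably because groups other than its amines capture the copper. There I would add bipyridine at the beginning and verify its value against a ligand-free vial, since the evidence is slight and labs disagree.

But my dye carries DBCO. That strained alkyne reacts with azides unaided, so there is no catalyst for the peptide to capture and nothing for a ligand to do. The handover sheet is right.

I'll dissolve the peptide in DMF, add about 1.5 equivalents of dye and stir in the dark at room temperature. At two hours I'll check that the azido peptide is disappearing and that a new peak has both rhodamine absorbance and the combined mass of the partners. If it is still progressing, it can run overnight. Then I'll isolate it on C18, try the acid deprotection on a small portion, and deprotect and repurify the rest.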